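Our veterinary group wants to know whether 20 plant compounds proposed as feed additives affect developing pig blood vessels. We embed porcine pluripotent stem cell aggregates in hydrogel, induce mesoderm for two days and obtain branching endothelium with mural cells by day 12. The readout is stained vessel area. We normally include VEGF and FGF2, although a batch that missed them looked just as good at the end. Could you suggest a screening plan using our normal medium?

Most people would screen in their standard supplemented medium, but that tests only one way of building vessels. With VEGF and FGF2, such aggregates sprout outward early. Without them, networks begin internally and reach a similar size. A compound can destroy vessels in one setting and spare them in the other, and neither medium is always the more sensitive.

Split each plate from day 2 to day 12. Give half basal medium and half the same medium containing 50 ng/mL VEGF and 20 ng/mL FGF2. Put every additive and replicate vehicle wells in both halves, and feed every three days.

At the end, measure area and branching, and note sheets or rounded cells, which stain without being vessels. Judge each additive against the mean and spread of its own half's controls. An effect in either half counts. Before calling it medium-dependent, test the additive-by-medium interaction over separate differentiations.

This rests on narrow evidence, so first confirm that your pig cells reliably form unsupplemented networks and sprout more with supplements around day 6.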